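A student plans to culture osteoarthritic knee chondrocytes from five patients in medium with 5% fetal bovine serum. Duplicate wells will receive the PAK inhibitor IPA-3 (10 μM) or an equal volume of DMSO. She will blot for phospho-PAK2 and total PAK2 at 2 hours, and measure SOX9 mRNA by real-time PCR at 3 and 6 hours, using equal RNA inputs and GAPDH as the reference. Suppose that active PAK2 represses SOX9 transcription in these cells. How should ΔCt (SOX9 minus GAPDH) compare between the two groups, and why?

In real-time PCR, Ct is the cycle at which the product's fluorescence crosses a threshold. The product roughly doubles each cycle, so twice as much starting transcript gives a Ct about one cycle lower. Subtracting the GAPDH Ct corrects for differences in cDNA input, which means that a smaller ΔCt indicates more SOX9 mRNA relative to GAPDH.

IPA-3 binds the regulatory domain of group I PAKs, including PAK2, and prevents their activation. The 2-hour blot should therefore show less phospho-PAK2 with little change in total PAK2. If active PAK2 represses SOX9 transcription, inhibiting it releases that repression. SOX9 mRNA turns over within a few hours, so its level can respond by the times she is sampling.

One might ask whether IPA-3 could kill enough cells to distort the comparison. That would require substantial damage within six hours, and 10 μM in serum-containing medium is an ordinary working dose applied only briefly. A modest loss of cells would also reduce both transcripts together, which equal RNA inputs and GAPDH normalisation account for. Toxicity is therefore unlikely to change the result.

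**ΔCt should be lower in the IPA-3 wells than in the DMSO wells**, because SOX9 crosses the threshold earlier while GAPDH stays about the same. The difference should be emerging at 3 hours and will probably be similar or larger at 6 hours. ΔΔCt (IPA-3 minus DMSO) will be negative, giving a fold change, 2^(−ΔΔCt), above 1. Its size cannot be predicted from the premise, but as an illustration, a fall in ΔCt from 6 to 5 would mean about twice as much SOX9 mRNA. She should average the duplicate wells and compare treatments within each patient, giving five paired differences at each time point.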